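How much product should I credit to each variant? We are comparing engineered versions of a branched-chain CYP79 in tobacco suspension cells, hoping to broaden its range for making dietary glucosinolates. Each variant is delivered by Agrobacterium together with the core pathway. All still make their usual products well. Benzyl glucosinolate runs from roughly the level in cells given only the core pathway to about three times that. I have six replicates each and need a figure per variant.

Your first instinct will probably be to take away the pathway-only mean. At these levels, that could hide much or all of a variant's output, because host background can collapse once an active CYP79 is expressed. The error can be as large as the background itself, and extra replicates will not shrink it.

First, rerun with two controls: your pathway-only cells, and cells with a CYP79 that is about as active as your variants but does not take phenylalanine. CYP79D2 is a reasonable choice. Use identical downstream genes and the same dose of each strain, and quantify all products in both. This extra control is the most useful change you can make.

Second, present the amounts as measured, accompanied by the controls and detection limits.

Third, see whether benzyl glucosinolate drops in the active control. Subtract only if the background proves steady. Suppression is known from very few observations, in Nicotiana benthamiana leaves with strong enzymes, so your cells may behave differently. A sluggish variant may also suppress less, which is why the active control is no substitute blank.

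Fourth, credit each variant with an interval from max(0, M − B) to M, where M is its mean and B is the pathway-only mean. For instance, M = 1.8 and B = 0.8 nmol/g would give 1.0 to 1.8. Sampling error comes on top, and you are assuming that the variant does not boost host production.

Fifth, count a significant rise above B as evidence of phenylalanine use, but keep variants that merely equal B. If the active control has lost its peak, theirs may be real. Follow up with a microsomal oxime assay containing phenylalanine as the sole substrate.

Finally, try both the aliphatic and aromatic core pathways before ranking anything. The choice can move a product severalfold and even change a weak enzyme's main product. If you want chain elongation genes, test them separately, as the benzyl signal may disappear with them.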